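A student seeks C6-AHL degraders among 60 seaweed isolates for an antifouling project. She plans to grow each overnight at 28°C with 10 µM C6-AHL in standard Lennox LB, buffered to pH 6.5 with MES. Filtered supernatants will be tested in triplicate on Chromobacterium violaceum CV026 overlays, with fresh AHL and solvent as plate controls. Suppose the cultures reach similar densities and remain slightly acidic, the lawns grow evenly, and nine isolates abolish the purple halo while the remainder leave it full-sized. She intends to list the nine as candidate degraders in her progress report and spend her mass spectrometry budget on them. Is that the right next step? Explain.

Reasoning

A missing halo can mean that the AHL was destroyed enzymatically, that it broke down chemically, or that the reporter could not respond. Chemical loss is the usual difficulty in LB, because growing cultures turn alkaline and the lactone ring opens. Here the medium is buffered, the cultures remain slightly acidic, and incubation is at a mild 28°C. The 51 cultures that leave full halos further show that the signal survives these conditions.

Killing of CV026 would also remove the color, but even lawns argue against it. Similar culture densities make unequal growth a poor explanation for the split, and show that the low salt of Lennox medium did not prevent these marine isolates from growing. Loss on filters should affect all samples alike, while C6-AHL is soluble enough that complete removal by sticking to cells is unlikely.

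Some of the nine might instead secrete compounds that interfere with signaling or pigment production. Long-chain AHLs, for example, can inhibit the CV026 response without harming growth. The plates cannot exclude this, which would matter if she were claiming proven degradation. She is only naming candidates, however, and mass spectrometry directly resolves the ambiguity: a degrader will have depleted C6-AHL relative to uninoculated medium, whereas an inhibitor producer will have left it intact. Nine isolates is a manageable number for that measurement.

Listing the nine as candidate degraders and taking them to mass spectrometry is the right next step. Degradation is the most likely explanation for the lost halos, though not every isolate is certain to be confirmed.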